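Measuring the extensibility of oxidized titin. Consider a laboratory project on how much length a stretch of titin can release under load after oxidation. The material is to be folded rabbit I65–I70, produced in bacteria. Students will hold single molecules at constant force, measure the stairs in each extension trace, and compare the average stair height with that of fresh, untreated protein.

A hasty experiment would conclude that oxidation barely changes extensibility. After the customary peroxide treatment, most stairs remain full height, but this is because few disulfides have formed. The fragment's buried cysteines stay largely reduced through as much as three days of exposure.

The effective treatment includes copper. Place affinity-purified protein in a buffer lacking chelators and reducing agents, add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%, and let it stand at room temperature overnight. A majority of domains then contain a bond. Where gold attachment requires free end cysteines, follow with 20 mM TCEP for 30–60 minutes on ice, accepting the possible loss of some internal bonds. Finish with gel filtration, and inspect intact mass and aggregation for signs of damage.

Apply about 170 pN for long enough that reduced domains also unfold, and set aside delayed stairs caused by disulfide rearrangement. The bonds formed need not match those in living muscle. For this project, compare the copper-treated sample with fresh protein, and report the fraction of shortened stairs beside each average.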